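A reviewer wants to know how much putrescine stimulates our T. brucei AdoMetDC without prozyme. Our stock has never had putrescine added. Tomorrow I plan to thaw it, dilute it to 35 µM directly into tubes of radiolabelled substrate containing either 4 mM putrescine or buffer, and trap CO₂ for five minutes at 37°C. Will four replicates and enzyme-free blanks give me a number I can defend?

Your number would probably be too low, however many replicates you ran, because activation appears to take much longer than five minutes even at 4 mM. First leave the enzyme with putrescine, and its control with buffer, in capped tubes for two hours at 37°C. Only then add prewarmed substrate, maintaining the putrescine level, and take the ratio of blank-corrected rates. This treatment reportedly gives maximal stimulation without affecting basal activity. The timing is not firmly established, so include shorter and longer incubations to verify a plateau and a stable control.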